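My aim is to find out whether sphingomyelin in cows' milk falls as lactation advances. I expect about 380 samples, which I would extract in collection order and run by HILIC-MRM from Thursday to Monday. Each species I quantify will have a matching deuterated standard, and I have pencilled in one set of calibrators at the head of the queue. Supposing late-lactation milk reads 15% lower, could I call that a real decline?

I couldn't, because my queue makes late lactation the same thing as late injection. Sphingolipid slopes can wander during a large HILIC batch, and matching labelled standards don't guarantee otherwise. My reported value is roughly the true value times the current slope over Thursday's slope. A 15% fall in slope would therefore give me my decline from identical milk. Averaging several curves wouldn't flatten it either.

So I need calibrators on every 96-well plate, evenly spaced along the queue, and six aliquots of one milk pool dotted through each plate. Then I can plot the pool's area ratios beside the slopes.

If they track each other, I'll convert each sample with whichever curve was injected closest to it. If both are flat within replicate scatter, one curve will do. If just the slopes move, I'll examine my calibrators. I can't assume how much precision I'll gain for these species, so I'll calculate the pool's coefficient of variation both ways.

I'm redrawing the plate maps with those wells reserved and lactation stages mixed throughout.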